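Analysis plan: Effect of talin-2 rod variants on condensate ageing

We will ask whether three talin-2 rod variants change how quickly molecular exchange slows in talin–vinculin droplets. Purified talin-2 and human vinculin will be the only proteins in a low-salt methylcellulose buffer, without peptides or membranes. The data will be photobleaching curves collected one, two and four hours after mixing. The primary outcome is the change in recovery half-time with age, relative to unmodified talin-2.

Half-times require genuine droplets, so all samples will use full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q, in which both head–tail contacts are disrupted. We will not use N773A/E775A alone, because its remaining contact prevents condensation of closed talin-2, or the D1 fragment, which binds without forming droplets. Either would leave us fitting free diffusion or stray aggregates. Because this requirement may depend on the buffer, we will first confirm that unmodified talin-2 forms fusing droplets with the fivefold mutant but not the double mutant. Variants will then be compared at matched ages.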